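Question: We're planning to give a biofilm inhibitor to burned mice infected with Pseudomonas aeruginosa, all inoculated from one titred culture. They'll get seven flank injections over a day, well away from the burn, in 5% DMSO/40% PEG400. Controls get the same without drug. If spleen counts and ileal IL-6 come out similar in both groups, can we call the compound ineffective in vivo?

Best answer: Most people would ask about unequal challenge doses, but your shared, titred inoculum takes care of that.

I'd look at the fact that your only reference group is being dosed heavily with something. When a reference already does the treatment's job, the comparison shows only what the treatment adds. An antiviral coating can seem worthless beside bare steel, for instance, because steel itself sharply reduces some viruses during long wet contact.

Your solvent is the steel. PEG400 stops P. aeruginosa growth at 40%, and repeated injections of this mixture can reduce spleen counts and gut inflammation despite the distance from the wound. You could conclude only that the compound added nothing detectable to the vehicle. Calling it ineffective might bury a working drug.

No analysis of those matched groups will retrieve the hidden effect, so choose an inactive vehicle before you start, even if it dissolves the compound less readily. Try 10–20% w/v sulfobutylether-β-cyclodextrin in water. Check it in growth curves, then against saline in infected mice, using all seven injections. Any shift should be small relative to the benefit you expect. Keep both controls in the main experiment.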